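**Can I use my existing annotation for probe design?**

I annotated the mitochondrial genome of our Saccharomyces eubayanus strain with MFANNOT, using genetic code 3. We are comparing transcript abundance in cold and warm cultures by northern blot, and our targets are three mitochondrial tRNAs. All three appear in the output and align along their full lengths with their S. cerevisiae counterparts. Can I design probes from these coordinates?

Yes, you can. The known trouble with code 3 in MFANNOT concerns protein-coding genes, where it can mistake an upstream AUA for the start codon. Anyone who needs those genes should obtain their boundaries with code 4 and then translate with code 3.

Your targets are tRNAs. They have no start codons and are located by RNA sequence and structure, so that behavior cannot shift their ends. Use the coordinates you have, make each probe complementary to its tRNA, and check for cross-hybridization as you normally would.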